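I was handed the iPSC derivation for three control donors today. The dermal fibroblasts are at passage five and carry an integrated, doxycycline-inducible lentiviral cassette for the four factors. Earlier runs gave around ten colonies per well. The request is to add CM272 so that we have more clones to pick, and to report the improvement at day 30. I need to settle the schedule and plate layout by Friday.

The usual move is to add the enhancer to the existing protocol, and its weakness is that the enhancer may disable the delivery system. That worry arises with Sendai, where adding CM272 after transduction can wipe out colony formation. The drug induces interferon genes, which probably stop the vector's RNA from replicating, though that is unproven. In that case I would drop the drug or change vectors.

My factors, however, are transcribed from integrated DNA. There is no replicating RNA vector to lose, and CM272 does not alter lentiviral transgene expression. I can go ahead as requested.

I will start at 200 nM and check that H3K9me2 falls relative to total H3 while the cells keep dividing, since the dose window is tight. Treatment will cover the 48 hours directly before doxycycline. I must leave no gap, because the mark returns within two days.

Each donor gets matched drug and vehicle wells. On day 30, I will divide colonies by cells seeded and compare within donors. Roughly triple the yield is a reasonable hope, and I will keep the normal picking dates.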